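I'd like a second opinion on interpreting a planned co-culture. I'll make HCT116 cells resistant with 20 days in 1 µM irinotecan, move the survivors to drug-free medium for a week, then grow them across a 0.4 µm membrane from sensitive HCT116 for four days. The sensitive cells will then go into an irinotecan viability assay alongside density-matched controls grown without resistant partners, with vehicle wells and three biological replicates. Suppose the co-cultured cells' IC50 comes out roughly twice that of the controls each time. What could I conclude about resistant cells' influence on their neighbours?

I first wonder whether resistance lasts through eleven drug-free days. That allows up to roughly ten doublings, so some could fade. But fading would tend to weaken an effect, and cannot explain away a reproducible doubling. Measuring the partners' IC50 at the end would confirm what to call them.

Could they carry drug across? Roughly 100,000 cells occupy 0.2 µL, so even hundredfold accumulation would release only about 10 nM into 2 mL. A week of efflux and medium changes should reduce that to a negligible level.

Nutrient depletion could slow the recipients' growth, protecting them against an S-phase drug. Roughly, a few hundred thousand cells consume 10 µmol of glucose in four days, against about 35 µmol in 2 mL of McCoy's medium. Exhaustion would take a crowded culture, and matching total cell numbers, including the insert, should largely equalise it. The vehicle wells would reveal substantial slowing.

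I'd conclude that these irinotecan-selected cells make their neighbours about twofold less sensitive without direct contact, most likely through something released into the shared medium. That wouldn't identify the factor, show that the protection is lasting, or establish that it comes from resistance itself rather than another legacy of drug exposure, such as senescence.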